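Can a test destroy what it is looking for? Spinning stress granules out of broken yeast recovers their usual marker proteins, yet can miss a protein that clusters in mildly heated cells. Its hold is probably too weak to outlast cell breakage.

Passing two oppositely charged binding partners through a size-sorting column can also give a false negative. Even modest salt loosens the pair, and dilution and separation finish the job. Both tests favour whatever holds on tightly.

**Exercise**

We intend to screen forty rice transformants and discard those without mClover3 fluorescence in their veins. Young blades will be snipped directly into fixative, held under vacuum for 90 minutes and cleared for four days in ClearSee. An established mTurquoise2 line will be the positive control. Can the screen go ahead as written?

**Solution**

The screen scores absence after a harsh soak, which may remove a vulnerable component while sparing the control. Clearing is the disruptive step, mClover3 the easily lost protein, and mTurquoise2 the reassuring marker. Useful lines, probably the modest expressers especially, could be thrown away.

Change the fixation first. Although 90 minutes carries mTurquoise2 through ClearSee, mClover3 requires both a scraped surface and three hours. Draw a razor over the upper face two or three times, then fix in 4% formaldehyde with 0.1% Silwet L-77, renewing the vacuum every 15 minutes after five initial cycles. Use a known mClover3 line as the control, comparing it live and cleared before discarding anything.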